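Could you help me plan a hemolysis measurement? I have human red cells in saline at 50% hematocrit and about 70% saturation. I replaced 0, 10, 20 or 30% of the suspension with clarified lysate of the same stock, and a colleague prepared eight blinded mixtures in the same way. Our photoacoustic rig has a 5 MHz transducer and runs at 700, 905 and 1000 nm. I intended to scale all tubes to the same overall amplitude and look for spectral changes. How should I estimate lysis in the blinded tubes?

Skip that scaling, because it would erase your best information. Although your tubes hold equal amounts of hemoglobin, their near-infrared amplitudes should fall almost linearly with lysis, by something approaching a third in your highest standard. The wavelengths lose signal together, so spectral shape changes little.

Hold the geometry fixed and correct only for incident fluence and gain. At 700 and 905 nm, insert the hemoglobin extinction coefficients into P = εHb·a + εHbO2·b and solve for a and b. Their sum, T, is apparent hemoglobin. Call the value for your unlysed tube T0. Your first estimate of the lysed fraction is 1 − T/T0, and intact hematocrit is 50% multiplied by T/T0.

Next, plot that estimate against the known lysis of your four standards, and read the blinded tubes from the fitted curve. Without this correction, you could overshoot by ten points or more at the high end.

Confirm by a separate assay that clarification did not discard hemoglobin, which would imitate lysis. The approach rests on little evidence, so run replicates to learn what you can resolve. Expect 20% lysis to stand out, while 5% or so may look like baseline.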